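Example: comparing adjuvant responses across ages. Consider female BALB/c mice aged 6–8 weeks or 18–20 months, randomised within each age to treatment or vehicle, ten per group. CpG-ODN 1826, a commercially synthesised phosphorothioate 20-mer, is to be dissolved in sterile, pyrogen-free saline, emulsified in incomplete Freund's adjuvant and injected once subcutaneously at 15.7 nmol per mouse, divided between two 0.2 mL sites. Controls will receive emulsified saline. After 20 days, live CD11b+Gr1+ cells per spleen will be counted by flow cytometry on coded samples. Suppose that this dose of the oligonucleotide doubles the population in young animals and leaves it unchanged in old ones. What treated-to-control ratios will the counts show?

The dose of 15.7 nmol corresponds to about 100 micrograms of this oligonucleotide, a conventional amount for stimulating TLR9 in mice. Each treated group is compared with controls of the same age, and the readout is cells per spleen, so changes in spleen size or other populations do not distort it as they would a percentage.

One possible concern is endotoxin, which can also expand CD11b+Gr1+ cells and would be absent from the saline control if it came with the oligonucleotide. However, this material is made by chemical synthesis, without bacterial culture, and the diluent is pyrogen-free. Even a rough, pessimistic allowance of 10 endotoxin units per milligram would deliver about 0.1 nanogram per mouse. A splenic expansion evident 20 days after one injection would plausibly require micrograms, leaving a margin of several orders of magnitude.

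Incomplete Freund's adjuvant can itself cause inflammation, and old mice commonly start with more splenic myeloid cells. Both affect the baseline, but controls share the emulsion, injection volume and age of their treated counterparts. These effects would have to saturate the myeloid response to conceal an expansion, which is unlikely with an adjuvant lacking mycobacteria.

The counts should therefore show a treated-to-control ratio of about 2 in young mice and about 1 in old mice, even if the old controls have higher absolute counts. The doubling in young animals can reasonably be attributed to the oligonucleotide.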